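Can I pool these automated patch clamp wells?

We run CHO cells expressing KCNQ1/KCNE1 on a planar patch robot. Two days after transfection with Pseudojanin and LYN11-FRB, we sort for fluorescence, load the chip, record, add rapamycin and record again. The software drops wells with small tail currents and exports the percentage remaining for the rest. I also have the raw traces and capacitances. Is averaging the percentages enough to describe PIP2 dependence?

Best answer: Not yet, because those percentages assume the first recording is undisturbed. Pseudojanin is always active and probably reaches membrane lipids from the cytosol. With its anchor, it can remove nearly all KCNQ1/KCNE1 current before rapamycin arrives. Your software may be dropping the most affected cells.

Turn off the amplitude filter, but keep your seal criteria. Run a chip that includes cells carrying phosphatase-dead Pseudojanin plus anchor, sorted identically. Include channel-only cells to check that the dead construct is harmless. Record without rapamycin at a fixed delay after whole-cell access, aiming for 10–25 cells per group.

Divide each current by capacitance, then calculate at each voltage:

Basal inhibition = 1 − (mean active density / mean dead density).

If the baselines agree, pool your percentages and compare them with time-matched dead wells. If the active group starts lower, report that deficit and explain that the percentages cover only the surviving current. Labs differ here, and some use recruitment successfully with KCNQ channels, so let your own chip decide.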